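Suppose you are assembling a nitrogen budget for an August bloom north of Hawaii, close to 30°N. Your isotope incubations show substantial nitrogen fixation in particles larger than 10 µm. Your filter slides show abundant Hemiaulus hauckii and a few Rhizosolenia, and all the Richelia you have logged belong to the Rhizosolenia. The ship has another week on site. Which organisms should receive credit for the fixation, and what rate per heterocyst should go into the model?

Most people would divide the measured rate by the heterocysts counted on the filters and credit Rhizosolenia. That denominator could be missing most of the population. In these waters, Richelia inside H. hauckii can glow only red, like the surrounding chloroplasts, and optical interference from the filter conceals it. You would overlook a potential contributor and inflate the rate per heterocyst.

So repair the count while you still have living cells. Tow gently, put H. hauckii in seawater on glass, and count the hosts before pressing the coverslip to spread their contents. With epifluorescence optics that transmit red, identify trichomes by their terminal heterocysts, whatever their colour. Divide the heterocysts found by the hosts scored, multiply by hosts per litre from your filters, and add the Rhizosolenia heterocysts.

Only now should you divide the rate by the total. Even that quotient assumes Richelia did all the fixation in this size fraction. Finding symbionts makes H. hauckii a candidate, but assigning its share of the budget requires a separate measurement of its activity.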